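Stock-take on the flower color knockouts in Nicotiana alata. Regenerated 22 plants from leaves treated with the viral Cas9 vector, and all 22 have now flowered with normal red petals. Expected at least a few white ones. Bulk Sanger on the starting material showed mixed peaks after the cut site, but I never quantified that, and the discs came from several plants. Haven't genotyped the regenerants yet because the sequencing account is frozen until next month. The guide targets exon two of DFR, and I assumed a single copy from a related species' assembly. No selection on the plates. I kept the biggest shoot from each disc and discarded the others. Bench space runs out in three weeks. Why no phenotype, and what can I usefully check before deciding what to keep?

Most likely your regenerants are unedited or retain one working allele, which is enough for red petals. Starting editing may have been low, and keeping the biggest shoots without selection can favor uninfected cells. Next I'd suspect a guide mismatch in one allele, since N. alata is highly heterozygous, and then a second DFR copy.

Run your existing traces through ICE or TIDE if you have a wild-type trace, or read them by eye. Small secondary peaks starting at the cut suggest weak editing, while strong ones could also be a natural indel. Search any N. alata reads for mismatches and extra copies.

Then amplify the target from all 22 and an untreated control. Digest with an enzyme whose site spans the cut, or use T7E1 with and without added wild-type product. No edits points to escapes, partial digestion to heterozygotes or chimeras, and complete resistance in a red plant to another copy, an in-frame allele or unedited petal epidermis.

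Keep anything edited and intercross now, as N. alata is usually self-incompatible. Two heterozygous knockouts should give a quarter white offspring if DFR is single copy. Freeze leaf from every plant, and hold uncertain ones as cuttings. If none is edited, regenerate from leaves with confirmed editing and keep the small shoots too.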